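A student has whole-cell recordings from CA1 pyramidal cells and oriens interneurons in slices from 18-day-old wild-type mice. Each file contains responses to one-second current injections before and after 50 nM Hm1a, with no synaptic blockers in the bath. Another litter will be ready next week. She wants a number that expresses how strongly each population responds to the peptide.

Start from how a spike arises. Somatic current probably bypasses dendritic amplification of synaptic input, so step firing rates can stay flat in a responsive cell. The test should therefore use synapses.

Suppose a shock produces a peak voltage with mean m and roughly Gaussian noise of standard deviation s. With threshold T, spike probability is p = Φ((m − T)/s), where Φ is the standard normal cumulative distribution. A drug that raises m − T by a small amount d changes p most at p = 0.5, by about 0.4d/s. A few millivolts can thus convert many failures.

Accordingly, hold each cell near −60 mV and adjust Schaffer collateral stimulation until ten shocks at 1 Hz give four to six spikes. Since m depends on intensity, keep that fixed when repeating in Hm1a. Report p2 − p1, the probability after minus that before. Expect increases in both populations, even with inhibition intact.

For n independent trials per condition, binomial variances add, giving SE = sqrt[(p1(1−p1) + p2(1−p2))/n]. Ten trials give about 0.22, so compare groups against vehicle instead of classifying individual cells.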